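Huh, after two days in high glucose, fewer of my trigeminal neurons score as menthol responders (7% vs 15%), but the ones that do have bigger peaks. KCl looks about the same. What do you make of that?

My best bet is that weak responders are slipping below your cutoff, which would both lower the percentage and raise the average peak of those left. KCl responses are too large to reveal this. I'd consider three explanations:

1. The cutoff has effectively risen. High glucose can make baselines more active, inflating an SD-based threshold, or raise resting calcium, shrinking ΔF/F. Compare baselines and thresholds between groups, then rescore with one fixed cutoff. If your threshold comes from a buffer addition, check whether the treated cells respond to that too. If so, cap each dish's cutoff at one fixed value above untreated noise and below clear responses, and count buffer responders separately against that value.

2. Weak responders have really lost TRPM8 function. If the gap survives rescoring, try 30, 100 and 250 µM menthol. Recovery at the top dose suggests reduced sensitivity, but follow with AITC, since menthol also activates TRPA1. Keep bath temperature steady, as a degree or two matters.

3. It's sampling noise. Seven versus 15 cells out of 100 could be chance, so look for the same direction in at least three preps.

The quickest check is to plot menthol amplitudes for every KCl-positive neuron and compare the top 7% of each group. If they match, the bigger peaks are just selection. If the high-glucose cells are still higher, a subset may really be sensitized.

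Next time, aim for a few hundred neurons per condition, record two minutes of baseline, include an osmotically matched mannitol control, and image everything in the same buffer.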